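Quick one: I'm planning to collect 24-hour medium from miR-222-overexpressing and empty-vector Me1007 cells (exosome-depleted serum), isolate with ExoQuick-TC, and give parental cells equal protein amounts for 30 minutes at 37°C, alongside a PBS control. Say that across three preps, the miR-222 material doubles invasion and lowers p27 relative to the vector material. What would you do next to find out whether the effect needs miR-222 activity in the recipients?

Invasion and p27 both respond to more than miR-222. Overexpressing donors could release altered proteins or other RNAs that promote invasion and p27 turnover, giving the same result without any miR-222 acting in the recipients. That alternative is plausible enough to require blocking the miRNA in the recipients, since blocking it in donors would also change the other cargo.

ExoQuick can also aggregate vesicles and collect non-vesicular particles. This matters for calling the carrier an exosome, but even a large shift in particle size would not invalidate a test of miR-222 dependence using the same preparation across arms.

The next step is to pretreat parental cells with an anti-miR-222 inhibitor or matched control for about 24 hours, wash, and give each group miR-222 material, vector material or PBS as before. Confirm inhibition with a miR-222 reporter, then measure invasion, p27 and viable cell number at the original times. Compare the miR-222 versus vector difference within each pretreatment, which accounts for effects on endogenous miRNA. If the doubling and p27 decrease disappear only with the inhibitor, while baseline invasion remains measurable, both need recipient miR-222 activity. Partial loss indicates a contribution, and persistence despite verified inhibition points to other cargo.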